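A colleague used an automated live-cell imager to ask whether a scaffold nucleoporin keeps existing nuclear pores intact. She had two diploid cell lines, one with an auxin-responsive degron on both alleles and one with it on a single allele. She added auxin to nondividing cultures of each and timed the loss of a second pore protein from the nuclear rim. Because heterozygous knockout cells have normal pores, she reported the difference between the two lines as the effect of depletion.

On review, the comparison needs a baseline in which no nucleoporin is destroyed. The singly tagged line builds pores from a mixture of tagged and untagged subunits, and auxin then attacks pores that are already standing. Heterozygous knockout cells never suffer that damage, so their health does not vouch for this line. If it is partly affected, the reported difference is too small, possibly by about half.

She should rerun the plate with auxin and vehicle wells for both lines, confirming that the tagged protein stays intact in vehicle. If the degron is leaky, matching cells without the TIR1 receptor should supply the baseline. Each line should be compared with its own undegraded control, and the treated single-allele line should be reported as a partial depletion. Auxin-treated cells with TIR1 but no tag will cover toxicity.

This concern derives from cohesin in fly oocytes, and other labs have had mixed outcomes, so pores may tolerate the loss. The single-allele wells with and without auxin will let her check.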